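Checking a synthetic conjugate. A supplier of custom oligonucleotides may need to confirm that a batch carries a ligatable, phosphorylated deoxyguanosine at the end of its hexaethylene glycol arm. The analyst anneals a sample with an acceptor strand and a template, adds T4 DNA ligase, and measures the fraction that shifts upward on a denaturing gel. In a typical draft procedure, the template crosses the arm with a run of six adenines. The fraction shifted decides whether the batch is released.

A good batch could be rejected on this test, because the template itself suppresses joining. Adenines stack into a stiff segment, and six of them stretch roughly 29 Å, beyond even the arm's fully extended 24.5 Å. Thymidines are more forgiving, apparently because surplus ones bulge aside. Replace the run with two thymidines, since two bases match the arm's usual span of about 19 Å. If six positions must remain, make them all thymidine and expect a gain of some tens of times. Confirm the revised template on a trusted batch before judging others.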